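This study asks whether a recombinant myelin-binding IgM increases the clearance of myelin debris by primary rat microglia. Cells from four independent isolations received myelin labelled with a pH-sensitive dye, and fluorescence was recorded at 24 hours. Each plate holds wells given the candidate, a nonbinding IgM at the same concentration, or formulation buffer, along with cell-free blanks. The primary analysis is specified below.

Stimulation will be judged against buffer, because nonbinding IgM can depress uptake and make an inactive candidate look effective. Evidence for this suppression is limited, so we will measure it directly.

Within each isolation, we will subtract blanks and calculate candidate/buffer, control/buffer and candidate/control. All three will be reported with 95% confidence intervals calculated from the log ratios and back-transformed. Increased uptake requires a candidate/buffer interval wholly above 1. Specificity additionally requires the same of candidate/control. If candidate/control alone passes, we will report stimulation as unproven and examine control/buffer for suppression.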